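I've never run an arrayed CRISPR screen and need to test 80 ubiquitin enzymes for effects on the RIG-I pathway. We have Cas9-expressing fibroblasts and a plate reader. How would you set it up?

I'd use synthetic guides in 96-well plates, pooling three per gene, with secreted IFNβ and IL-6 as the readouts, since NF-κB signalling can fail while interferon stays normal. Spread the 80 genes across the inner 60 wells of two plates, filling the edges with PBS. Give each plate six nontargeting wells, unstimulated wells, RIG-I and MAVS guides as positive controls, and PLK1 guides, which report editing by killing cells.

Pilot the controls first, and proceed once MAVS guides cut the signal by at least 80%. Start by reverse transfecting about 4,000 cells per well with 25 nM guide and 0.2 µL RNAiMAX, switching to nucleofection if editing is poor.

Allow five to seven days for protein loss, splitting into replicate plates along the way. Transfect triphosphate hairpin RNA at a half-maximal dose (titrate 1 to 1,000 ng/mL), so you can see changes in both directions. If transfection is uneven, use C- or V-deficient Sendai or Newcastle disease virus. Wild-type Sendai can miss partial contributors even when the MAVS control works. How often is unclear, so try a second stimulus before calling a gene dispensable. Collect supernatants at 16 hours for ELISA, freeze the spare, and run CellTiter-Glo on the cells to flag toxic knockouts. Species-matched ISRE luciferase reporter cells are cheaper than the interferon ELISA if you can get them.

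Run the screen three times, normalizing to each plate's nontargeting wells. Retest reproducible twofold changes with individual guides, confirm editing, and rescue the best with guide-resistant wild-type and catalytically dead cDNAs.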